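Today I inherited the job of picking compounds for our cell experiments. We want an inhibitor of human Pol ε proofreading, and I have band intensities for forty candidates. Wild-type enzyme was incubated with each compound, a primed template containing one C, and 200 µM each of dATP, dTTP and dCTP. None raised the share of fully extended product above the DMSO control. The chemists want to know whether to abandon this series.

Proofreading barely changes passage through C in this mixture, since intact Pol ε inserts mainly A and continues about as often as exonuclease-dead enzyme. Even a perfect inhibitor could have scored nothing.

Before advising the chemists, I need a rescreen against a single template A, G or T, without its partner nucleotide. I will use 200 µM remaining dNTPs and DNA several hundredfold above enzyme, then calculate 100 × full-length / (full-length + stalled). Findings elsewhere are inconsistent, so I must first see activity-matched dead enzyme outscore wild type on my substrate.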